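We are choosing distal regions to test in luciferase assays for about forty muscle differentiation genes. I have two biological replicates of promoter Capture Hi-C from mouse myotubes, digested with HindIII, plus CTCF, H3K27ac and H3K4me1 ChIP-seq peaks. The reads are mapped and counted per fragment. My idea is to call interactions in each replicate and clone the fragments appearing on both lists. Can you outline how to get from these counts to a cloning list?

The most important change is to match calls by distance. Sparse sampling often puts the same loop on different fragments in good replicates, so requiring identical fragments would discard useful candidates. Exact agreement is below a tenth with ChiCMaxima and up to about half with GOTHiC, yet GOTHiC's calls can overlap active chromatin less often.

1. Drop trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.
2. Call local maxima in each replicate, as ChiCMaxima does. Smooth each bait's counts within 1.5 Mb by loess with span 0.05, then find maxima in sliding windows of 20 covered fragments. Window size is the most influential calling setting, so also try 50, which gives fewer, better-supported calls but favors short distances.
3. Keep maxima whose smoothed signal exceeds exp(mean(ln count)), calculated over that bait's covered fragments in the same 30 kb distance bin.
4. Measure how far each call lies from the other replicate's nearest call for that bait. Choose your tolerance from this distribution, beginning at 20 kb, or about five HindIII fragments.
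5. Keep calls supported within that tolerance in both replicates. Record exact and tolerant agreement with the denominator.
6. Overlay quantile-normalized, smoothed profiles for your genes to see whether unmatched calls also sit on shared peaks.
7. For each ChIP-seq target, divide the fraction of called other ends overlapping a peak by the corresponding fraction of all mappable non-bait fragments. Findings differ among labs, so compare this enrichment at zero tolerance and at yours, remembering that it reflects accuracy only indirectly.

A 20 kb match cannot tell you which enhancer to clone. Use H3K27ac and H3K4me1 peaks to select candidates within each region, and test them separately. Local maxima provide no significance or strength score for ranking, and their sensitivity is unknown. Before ordering primers, also consult CHiCAGO, run jointly on both replicates, since each caller finds plausible loops that the other misses.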